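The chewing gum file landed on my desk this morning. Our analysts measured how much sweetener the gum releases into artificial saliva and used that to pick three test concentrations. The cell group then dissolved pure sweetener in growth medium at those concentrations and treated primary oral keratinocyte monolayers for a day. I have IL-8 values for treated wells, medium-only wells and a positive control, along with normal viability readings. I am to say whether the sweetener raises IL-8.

What actually touched the cells? Artificial saliva in the wells can raise monolayer IL-8 substantially without hurting viability, and that would call for titrating blanks first. But the saliva here stayed on the chemistry bench. The cells received only sweetener in growth medium, so medium alone is the correct reference. I will check that the positive control responded and the readings lie within the standard curve, divide treated IL-8 by medium-only IL-8 for each run, and report the dose trend with concentrations and uncertainty.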